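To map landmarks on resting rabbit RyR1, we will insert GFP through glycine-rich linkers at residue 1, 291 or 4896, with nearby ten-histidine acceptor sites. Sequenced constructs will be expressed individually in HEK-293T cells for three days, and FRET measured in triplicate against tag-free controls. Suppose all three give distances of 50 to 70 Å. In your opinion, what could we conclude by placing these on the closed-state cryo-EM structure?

Placing these distances on the closed structure assumes that each construct retains the native fold. That is reasonable for residues 1 and 291, which lie in the large cytoplasmic assembly, where a flexibly linked GFP can plausibly be accommodated.

Residue 4896, however, lies in the conserved GGGIG selectivity filter. Every subunit carries the insertion, so four GFP barrels, each roughly 25 by 40 Å, would interrupt a passage only a few ångströms wide. Flexible linkers cannot preserve that structure. Normal conduction will almost certainly be lost, and pore folding or assembly may fail. GFP can still fluoresce and transfer energy to a nearby tag in a damaged protein, so a plausible distance and clean tag-free controls offer no reassurance.

You could use positions 1 and 291 as coarse landmarks, allowing for GFP and linker size, once caffeine-evoked calcium release confirms function. The 4896 distance cannot be interpreted as native closed-channel geometry. Exclude it and move that insertion to an exposed loop away from the pore.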